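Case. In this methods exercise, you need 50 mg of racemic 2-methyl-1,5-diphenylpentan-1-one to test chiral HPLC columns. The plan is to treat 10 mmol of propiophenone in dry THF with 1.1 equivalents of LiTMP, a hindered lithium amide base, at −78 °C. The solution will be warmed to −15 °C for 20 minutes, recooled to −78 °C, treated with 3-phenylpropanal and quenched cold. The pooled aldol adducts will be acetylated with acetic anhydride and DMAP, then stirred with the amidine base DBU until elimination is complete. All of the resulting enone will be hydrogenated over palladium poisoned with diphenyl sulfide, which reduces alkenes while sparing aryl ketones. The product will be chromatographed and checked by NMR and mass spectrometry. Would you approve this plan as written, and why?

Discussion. The target has a molecular weight of about 252, so 50 mg is 0.2 mmol, or a 2% overall yield. The connectivity is right: aldol addition at the alpha carbon of propiophenone gives 3-hydroxy-2-methyl-1,5-diphenylpentan-1-one, and elimination followed by alkene reduction removes the hydroxyl group.

The route depends most on the enolate still being useful after its spell at −15 °C. Warming could alter its geometry or aggregation, perhaps through proton exchange with traces of ketone, and so change or even reverse the syn to anti ratio. However, both adducts are pooled, elimination is taken to completion, and both enone geometries are hydrogenated. With achiral reagents, every branch converges on the same racemate.

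A damaging alternative would have to destroy the enolate or change where the new bond forms. Ring metalation competes poorly with removal of the much more acidic alpha proton, and 1.1 equivalents of base leaves little for a second deprotonation. LiTMP lacks the hydrogens beside nitrogen that let some amide bases reduce ketones. Lithium ketone enolates also generally tolerate brief periods in THF at this temperature. Survival of an ordinary enolate is much the stronger account.

Later losses look equally manageable. Aldehyde self-condensation and retro-aldol cleavage are limited by the preformed enolate and cold quench, while acetylation allows elimination without returning to the alkoxide. DBU might move some double bond out of conjugation, but that isomer has the same skeleton and gives the same product on reduction. The trisubstituted alkene may hydrogenate slowly, yet conversion would have to be extremely poor to threaten the required amount. Carbonyl reduction is already addressed by the poisoned catalyst, and the planned NMR and mass spectra would reveal either leftover enone or over-reduction.

Even 50% at each of the four steps would deliver about 160 mg, three times the requirement. Success is very likely, and the plan is approved as written.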